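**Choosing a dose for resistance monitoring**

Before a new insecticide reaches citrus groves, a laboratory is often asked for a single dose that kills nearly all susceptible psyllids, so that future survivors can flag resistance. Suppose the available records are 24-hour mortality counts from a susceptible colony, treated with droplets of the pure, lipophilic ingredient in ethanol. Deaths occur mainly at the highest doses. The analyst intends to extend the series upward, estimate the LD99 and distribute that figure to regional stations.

Contact mortality reflects delivery as well as toxicity, and complete dissolution does not guarantee delivery. Without surfactant, a lipophilic compound may require over ten times as much material to kill. A monitoring dose set that way could be so high that a station using a better vehicle kills resistant insects too.

Rebuild the baseline with 0.01% Tween-80 before extending the series or replacing the solvent. Dilute a 1% (v/v) ethanolic stock hundredfold in ethanol, and use this for dissolving the compound, making every dilution and treating controls. Apply 200 nL per chilled adult and score at 24 hours. With the control proportion dead, C, below 0.10, correct each treated proportion T as (T − C)/(1 − C). Three cohorts of about ten insects per dose will locate the curve, although an LD99 requires many more.

Surfactant dependence has been established for few compounds, so check it with matched ethanol-only doses and their own control. Then issue the monitoring dose and its vehicle together, because the number is meaningful only in that vehicle.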